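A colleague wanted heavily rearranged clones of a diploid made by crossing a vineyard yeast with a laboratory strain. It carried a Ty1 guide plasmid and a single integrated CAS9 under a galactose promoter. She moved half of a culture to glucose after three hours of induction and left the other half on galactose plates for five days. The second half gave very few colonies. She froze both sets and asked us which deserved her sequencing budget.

Most people would sequence the five-day colonies first, expecting harsher treatment to have left more changes. On finding that most lack CAS9, they might then discard the set as never having been cut. Our review advised against both decisions.

Breaks at Ty1 greatly increase loss of heterozygosity and aneuploidy, so cutting itself probably removes CAS9. By then the cell has acquired other changes, while neighbours that retain the gene mostly die. She should expect roughly three alterations per clone in either set, aneuploidy aside, with about half being structural. The extra days cost viability and are unlikely to have added much.

We recommended curing the guide plasmid, genotyping CAS9 and keeping clones whatever the result. Because the expectation comes from limited work in one background, she should sequence a few clones from each set before committing the budget. She should score a paired terminal deletion and duplication as one candidate rearrangement, and list the event that removed CAS9 separately because survival selected it. For future batches, the three-hour treatment is the better choice.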